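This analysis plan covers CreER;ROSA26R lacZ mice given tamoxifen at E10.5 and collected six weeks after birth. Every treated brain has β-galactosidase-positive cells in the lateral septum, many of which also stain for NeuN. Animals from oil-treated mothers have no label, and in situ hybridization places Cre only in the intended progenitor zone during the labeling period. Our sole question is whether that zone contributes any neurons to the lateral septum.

Staining requires both recombination and continued reporter expression, so failure of either can leave descendants invisible. That matters when a conclusion depends on a blank region. Labs differ on how completely ROSA26R labels neurons, and anyone claiming absence should check Cre activity and then a neuronal reporter.

Our claim rests on cells that did stain, and any missed neurons could only add to that contribution. We will confirm NeuN overlap in each animal, present the controls, and report that the zone supplies lateral septal neurons. No further cross is needed.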